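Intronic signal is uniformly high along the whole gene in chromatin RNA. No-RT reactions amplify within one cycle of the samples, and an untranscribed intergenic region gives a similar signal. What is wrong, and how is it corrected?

The signal is mostly genomic DNA. A no-RT gap under one cycle means DNA supplies at least about half the template, and the intergenic signal confirms it. These measurements cannot be rescued by subtraction.

1. Incomplete digestion is likeliest, as chromatin preparations easily overwhelm on-column DNase. Digest in solution, using up to 5 µg RNA in 50 µL with 2 to 4 units of TURBO DNase for 30 minutes at 37 °C. Add fresh enzyme, repeat, then column purify.

2. Heavy DNA carryover is likely if the lysate was viscous or the interphase thick. Use more extraction reagent, leave some aqueous phase behind, and re-extract with acid phenol and chloroform before digestion.

3. Residual guanidine, phenol or EDTA may inhibit the enzyme. If redigestion changes little, clean up the RNA first and use fresh DNase and buffer.

Test an aliquot without RT before making more cDNA. Accept the preparation when no-RT wells trail the samples by at least five cycles, preferably seven, and the intergenic signal is near background. Expect the intronic Cq values to rise once the DNA is gone.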